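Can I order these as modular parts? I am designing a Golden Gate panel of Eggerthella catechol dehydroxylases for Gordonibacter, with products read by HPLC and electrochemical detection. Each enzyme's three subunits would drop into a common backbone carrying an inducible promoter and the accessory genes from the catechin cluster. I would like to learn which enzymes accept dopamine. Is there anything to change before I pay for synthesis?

You could score a real dopamine dehydroxylase as negative, because the catechin accessory set does not support that enzyme. It needs its own dadhD–H, including a helicase-domain gene and a hypothetical gene, while its predicted membrane anchor is optional. Gene names are thus a poor shopping guide. Make each module the enzyme's entire substrate-induced cluster, with its regulators and any accessory genes shared within its native array. Requirements beyond the dopamine locus are less well mapped, so confirm product from a known substrate, where available, before trusting a negative.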